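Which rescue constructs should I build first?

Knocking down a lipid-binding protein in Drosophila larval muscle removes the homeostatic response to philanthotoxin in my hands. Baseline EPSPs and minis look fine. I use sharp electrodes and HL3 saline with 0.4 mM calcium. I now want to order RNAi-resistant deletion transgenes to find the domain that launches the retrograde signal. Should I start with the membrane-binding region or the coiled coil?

Before ordering either, find out whether the protein is needed to launch the signal at all. Potentiation can be induced normally, fail completely to be expressed in low calcium, and appear at physiological calcium. This can happen even with a muscle knockdown and a normal baseline, so your deletions could map a different function from the one you intend.

1. Repeat the assay at 1.5 mM calcium, which is the most important check. Run knockdown and control larvae, each with and without toxin, at your present magnesium concentration. Use two-electrode voltage clamp, because large EPSPs add nonlinearly and can conceal a deficit.

2. Compute quantal content as mean evoked amplitude divided by mean mini amplitude. Compare treated with untreated muscles within each genotype and concentration. When minis fall by half, complete compensation doubles it. Look at baseline release again too, since a reduction may emerge only in higher calcium.

3. If the two concentrations disagree, fill in 0.5, 0.7 and 1.0 mM. The changeover can be sharp, and you need its position in your saline.

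4. Incubate with toxin at 0.3 mM, exchange to 1.5 mM, and record without delay, as new induction takes only seconds to minutes. Full compensation argues that the signal was launched in low calcium. Cross-check in a GluRIIA mutant background, where induction occurs chronically in the animal. Compensation in high but not low recording calcium again implicates expression.

If the response recovers and the exchange supports intact induction, your constructs would map what keeps expression working in low calcium. That is worthwhile, since normal synapses compensate across this range. If it fails throughout while controls compensate, you would be mapping a requirement across the tested range, with the stage still unknown.

Evidence for recovery comes from a single pathway, its mechanism is unknown, and other mutants fail at both concentrations. Until you have checked yours, report a block at 0.4 mM, with induction and the physiological requirement untested.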